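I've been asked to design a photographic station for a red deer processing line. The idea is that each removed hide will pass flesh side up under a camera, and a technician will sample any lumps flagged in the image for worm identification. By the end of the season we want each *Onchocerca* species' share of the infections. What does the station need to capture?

It needs the carcass in view too. *O. jakutensis* nodules travel with the pulled hide, but *O. flexuosa* nodules remain behind, largely on the fascia over the back muscles. No camera can record what never passes under it. My basis is an uncounted, firsthand observation in wild Swiss red deer, and I'll assume our line separates them likewise. I'll specify a second imaging and sampling position after skinning, covering shoulder blades to sacrum and both thighs, and require paired hide and carcass records for every deer before calculating shares.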